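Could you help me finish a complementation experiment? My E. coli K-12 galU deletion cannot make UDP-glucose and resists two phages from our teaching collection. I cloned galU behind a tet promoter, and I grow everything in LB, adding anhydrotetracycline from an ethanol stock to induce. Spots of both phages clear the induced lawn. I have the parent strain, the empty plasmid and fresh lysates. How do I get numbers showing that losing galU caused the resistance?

You can run an ordinary complementation test. Mutants in sugar metabolism need extra care when the inducer is itself a sugar, such as arabinose, because that sugar can sometimes restore infection without the gene. Your inducer is anhydrotetracycline, so switching on galU supplies no sugar. You have no need to change promoters or screen a panel of sugars.

1. Prepare the usual three strains: the parent with empty plasmid, the deletion with empty plasmid and the deletion with the galU plasmid. Grow three independent cultures of each under selection.

2. Divide each culture, adding your working dose of anhydrotetracycline to one half and the same volume of ethanol to the other. Allow several generations of growth so that the cells can rebuild their surface.

3. Pour lawns at matched cell densities, keeping the same additions in the agar. Protect the inducer from light.

4. Spot tenfold dilutions of each phage on every lawn and incubate overnight. Look for separate plaques, since concentrated lysate can clear a lawn without productive infection.

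5. Calculate each titer as the plaque count divided by the product of the volume plated in milliliters and the dilution, expressed as a fraction. Divide by the parent's titer on the same medium to get the efficiency of plating. Where no plaques appear, report the detection limit.

6. Judge each phage separately. If the galU plasmid brings the efficiency close to one while the empty plasmid leaves it low, conclude that losing galU caused the resistance.

Some plaques may appear on the uninduced galU strain, because promoters can leak. Provided the deletion with empty plasmid stays resistant, these also support complementation. Present the efficiencies for all three strains with their spread across cultures, and describe the result as restoration of susceptibility by galU.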